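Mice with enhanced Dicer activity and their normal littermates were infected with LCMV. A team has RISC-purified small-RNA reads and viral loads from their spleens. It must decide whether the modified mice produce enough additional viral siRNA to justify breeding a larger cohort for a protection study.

**What could mislead this decision?** Viral 5′-end fragments with a non-templated G appear largely Dicer-independent and survive RISC purification. They peak at 20 nt but reach the 21–23-nt window, so differing viral expression could mimic differing siRNA production.

**What should be compared?** Identify these fragments by soft-clipped alignment, including clipped bases in length. Compare 21–23-nt viral reads per million host miRNA reads with and without them. Keep other terminal reads, which include likely siRNAs.

**What would support breeding?** The increase should survive their exclusion, with a peak near 22 nt on both strands.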